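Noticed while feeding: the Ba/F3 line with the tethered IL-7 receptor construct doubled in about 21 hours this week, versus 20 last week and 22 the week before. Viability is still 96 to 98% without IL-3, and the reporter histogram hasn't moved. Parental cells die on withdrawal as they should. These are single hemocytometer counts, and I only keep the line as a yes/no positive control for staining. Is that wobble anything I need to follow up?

No, that needs no follow-up. Doubling times of 20, 21 and 22 hours are effectively the same result from single hemocytometer counts. Counting 100 cells carries about 10% sampling error, enough to shift a doubling time estimated over two days by an hour or two.

High viability without IL-3, an unchanged reporter and parental cells that die on withdrawal all say the line is behaving as it should. Keep feeding it as usual and using it as your staining control.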